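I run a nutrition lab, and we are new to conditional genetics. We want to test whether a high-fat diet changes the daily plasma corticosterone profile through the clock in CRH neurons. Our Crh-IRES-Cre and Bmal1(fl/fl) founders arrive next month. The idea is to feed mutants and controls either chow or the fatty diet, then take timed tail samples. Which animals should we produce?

Produce Crh(Cre/Cre); Bmal1(fl/fl) mice. The customary Cre heterozygote tends to keep BMAL1 in its paraventricular CRH neurons and cycle normally, so you could wrongly conclude that diet acts independently of this clock.

1. Mate the founders and select Crh(Cre/+); Bmal1(fl/+) pups.
2. Mate those to Bmal1(fl/fl) mice and select the quarter that are Crh(Cre/+); Bmal1(fl/fl).
3. Intercross these to obtain one quarter knockouts, with littermates as controls. Identify homozygotes by a knock-in band with no wild-type Crh band.
4. Put Crh(Cre/Cre); Bmal1(+/+) mice on both diets too. They separate knock-in side effects from Bmal1 loss, and abnormalities in them would rule out this design.
5. Before any feeding, compare CRH and BMAL1 co-staining in one-copy and two-copy floxed mice, perfused 24 hours after intraventricular colchicine. Reports are few and do not all agree, so require selective loss in your own colony.
6. Sample in constant darkness and analyze each animal's rhythm separately.

Any effect could involve CRH cells outside the hypothalamus, since this cross reaches them too.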